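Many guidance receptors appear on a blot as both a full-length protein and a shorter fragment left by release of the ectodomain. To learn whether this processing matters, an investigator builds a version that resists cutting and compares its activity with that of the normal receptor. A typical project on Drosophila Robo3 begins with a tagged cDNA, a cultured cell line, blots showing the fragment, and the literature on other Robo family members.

Begin by locating the cut in Robo3 itself, comparing deglycosylated fragments with truncation standards. Make small changes there, preserving the fibronectin domains where possible. Accept only variants that show reduced cleavage, bind Slit and RPTP69d, and still increase at the surface when RPTP69d is coexpressed.

Borrowing the Frazzled fibronectin swap that protects Robo1 falls short. In culture, it leaves Robo3 cleavage unchanged and abolishes detectable RPTP69d binding, so weak signaling could be mistaken for a requirement for shedding. Evidence covers only one chimera, so put other boundaries through the same checks.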